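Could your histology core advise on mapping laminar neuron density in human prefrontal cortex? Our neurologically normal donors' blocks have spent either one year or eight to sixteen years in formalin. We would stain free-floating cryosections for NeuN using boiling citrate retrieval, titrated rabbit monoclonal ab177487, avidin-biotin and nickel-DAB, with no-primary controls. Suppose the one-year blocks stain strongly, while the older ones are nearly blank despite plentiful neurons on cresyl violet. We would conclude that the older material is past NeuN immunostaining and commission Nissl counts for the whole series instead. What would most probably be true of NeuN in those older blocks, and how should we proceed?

A nickel-DAB signal requires that neurons remain, that they retain NeuN, and that this antibody can reach its epitope after this retrieval. Cresyl violet establishes the first point. Strong staining in the one-year blocks makes faulty reagents unlikely, while the no-primary controls address background and say nothing about false negatives.

A biological loss of NeuN is improbable in normal donors when the difference tracks storage time. Postmortem delay can weaken staining, but it would have to differ systematically between the groups to explain this pattern. That leaves prolonged fixation, which could either destroy the epitope or conceal it. Some permanent damage is possible, particularly if the formalin became acidic. However, formaldehyde mainly modifies and crosslinks proteins in place, so concealment is the more natural expectation.

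The untested step is that boiling citrate and one monoclonal, adequate after one year, would reveal whatever NeuN survives after sixteen. Heavily fixed tissue often responds differently to alkaline retrieval, and a monoclonal depends on a single epitope that may be blocked while others remain usable, although reports are mixed on whether another antibody restores NeuN staining in long-fixed tissue. Titration cannot resolve either problem. Switching to Nissl also has a cost, because small neurons can be confused with glia, particularly in the granular layers that matter for a laminar profile.

Most probably, then, NeuN is still present in the older blocks but inaccessible to this protocol. Useful recovery seems more likely than not, though it is less certain for the oldest material. Before commissioning Nissl counts, run a small pilot on old and one-year sections, comparing citrate with heated Tris-EDTA at pH 9, each with the current antibody and a different NeuN antibody, preferably a polyclonal. Accept a protocol only if its layer-by-layer counts, relative to adjacent Nissl sections, are comparable across storage ages, since partial recovery would mimic low density. Move the series to Nissl only if that pilot fails.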